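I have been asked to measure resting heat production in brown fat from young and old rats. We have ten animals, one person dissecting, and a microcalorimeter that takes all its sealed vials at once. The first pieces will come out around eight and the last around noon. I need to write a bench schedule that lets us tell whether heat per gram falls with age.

Most people would reach for the ice bucket, perhaps with BIOPS to protect the mitochondria. In mouse brown fat, though, that can cost about half the basal heat, and 45 minutes of rewarming does not restore it. Isoproterenol would falsely reassure me, since chilled tissue still reaches its usual stimulated output.

I will instead put each piece straight into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Mouse explants tolerate six hours that way without detectable loss, which would cover my morning. I will alternate young and old animals so that age does not track waiting time.

These are rats, however, so I need to validate the hold first. At each age, I will load pieces held for the longest planned wait beside freshly cut ones, with equal combined volumes of tissue and medium. After equilibration and blank subtraction, I will calculate the held-to-fresh ratio of basal heat per gram. If its confidence interval allows a loss comparable to the age effect we care about, I will schedule shorter sessions.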